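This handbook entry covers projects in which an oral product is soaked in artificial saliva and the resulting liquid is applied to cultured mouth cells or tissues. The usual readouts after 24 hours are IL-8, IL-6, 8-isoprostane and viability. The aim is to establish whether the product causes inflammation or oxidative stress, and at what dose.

Choose the saliva recipe, percentage and model together, from measured responses to blank saliva. Even protein-free saliva at 5–20% can raise IL-8 up to roughly 15-fold in primary oral epithelial monolayers while viability stays normal.

1. Prefer full-thickness tissue with complete saliva, because IL-8 tends to stay steady there. IL-6 and 8-isoprostane can still shift.
2. Titrate blanks against every endpoint, since each responds differently. Compare 1, 2.5, 5, 10 and 20% with medium for monolayers. For tissues, compare 20–100% apically with buffer and air exposure.
3. Assay supernatants neat, 1:5 and 1:25, so high blanks remain readable.
4. Keep the highest percentage whose blank/control ratio meets a tolerance preset from control variability. If none passes, change models or extract in medium.
5. Analyse any strengthened extract, because recovery can fall.
6. Hold saliva constant and divide extract by matched blank to isolate the product. Report concentrations and vehicle effects too.
7. Confirm that a known inflammatory stimulus still works, and repeat across donors, because the supporting evidence is thin.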